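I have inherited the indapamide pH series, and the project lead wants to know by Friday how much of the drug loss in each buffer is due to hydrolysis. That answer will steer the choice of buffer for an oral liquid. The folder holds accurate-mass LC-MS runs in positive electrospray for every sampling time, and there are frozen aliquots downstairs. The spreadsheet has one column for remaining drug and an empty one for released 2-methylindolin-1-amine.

Everything depends on what I put in that empty column. The released compound is an N-aminoindoline, which gives up two hydrogens easily. If I fill the column from 149.1073 alone, I may record zeros where cleavage has occurred and blame the wrong pathway.

I will therefore take 2.01565 off the protonated mass and work chiefly from [M+H−2H]⁺ at 147.0917, with 149.1073 as corroboration. Each gets its own chromatogram, at ±0.003 Da unless our mass errors call for something else. The acylated parent can stay on [M+H]⁺.

Before processing the folder, I need a newly made standard recorded in full scan with little collision energy, followed by spikes into the buffers. Whichever ion gives consistently better signal-to-noise wins. My preference has only one compound and one instrument behind it, and I cannot say how much sensitivity it buys. Early samples near the detection limit need not show both ions.

I also cannot sum everything at 147.0917. Any 2-methylindol-1-amine formed in the vials gives an ion of identical composition, so I need retention times, ideally from both standards. If my two traces rise and fall together at the amine's time, oxidation probably happened after the column. A peak elsewhere points to a different substance.

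Next I will see whether response and ion ratio shift with level, buffer or injection order, since such a shift could masquerade as a pH effect.

Even the right ion cannot find amine that has since been consumed. I will search for later oxidation products, including 145.0760, which would fit 3-methylcinnoline without proving it. I will also rerun aliquots in negative mode for 4-chloro-3-sulfamoylbenzoic acid at 233.9633. Friday's answer will set all these products against the drug lost, with any shortfall labelled as unexplained.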